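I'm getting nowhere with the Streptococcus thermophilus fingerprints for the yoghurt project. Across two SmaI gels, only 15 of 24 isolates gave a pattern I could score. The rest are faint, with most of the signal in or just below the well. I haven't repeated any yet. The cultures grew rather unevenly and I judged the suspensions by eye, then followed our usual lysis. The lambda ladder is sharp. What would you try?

My best bet is incomplete lysis, made worse by uneven cultures and cell loads. DNA in unlysed cells stays in the well, and the sharp ladder suggests the run itself is fine. I'd remake the nine, with two good isolates as controls, and tackle these in order:

1. Harvest younger cells, since stationary cultures can be harder to lyse. Subculture into M17 with 1% lactose at 42 °C and collect each at an OD600 of about 0.4 to 0.6. Put the early ones on ice while the others catch up.
2. Measure the suspensions, because heavy plugs lyse and digest poorly, while light ones give faint bands. Wash the cells, disperse them well and adjust to an OD600 of about 1 to 1.5 before mixing with an equal volume of agarose. Casting a second set at half that density may save you a round.
3. Strengthen the lysis. Use fresh lysozyme at 10 mg/mL with mutanolysin at 20 to 50 U/mL, for four hours to overnight at 37 °C. Follow with 1 mg/mL proteinase K in 0.5 M EDTA and 1% sarkosyl overnight at 50 °C.
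4. Make sure the digestion can finish. Wash twice in water and four times in TE at 50 °C, for 15 minutes each. Equilibrate thin slices in buffer, then give them 20 to 30 units of SmaI for four hours at the supplier's temperature, usually 25 °C.

While the cultures grow, put leftover failed plugs through the stronger lysis and washes, and digest them beside slices that have only been rewashed. If washing alone restores the bands, the problem was carryover. If only fresh lysis does, it was the cell wall. Clean but faint bands with an empty well mean you need more cells.

For any that still resist, try growing them with 20 mM DL-threonine to weaken the wall, and digest a slice with ApaI in case their SmaI sites are methylated.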